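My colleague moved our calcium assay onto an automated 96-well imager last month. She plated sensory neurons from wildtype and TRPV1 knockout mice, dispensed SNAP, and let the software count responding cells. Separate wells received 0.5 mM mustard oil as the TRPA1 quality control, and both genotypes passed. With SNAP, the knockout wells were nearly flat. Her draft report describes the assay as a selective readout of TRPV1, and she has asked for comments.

The selectivity claim is premature. Whatever the instrument, neurons lacking TRPV1 can lose TRPA1-mediated SNAP responses and still pass that control. Add wildtype wells pretreated for three minutes with 1 µM BCTC, with and without 100 µM AP-18. Signals surviving TRPV1 blockade but lost with AP-18 indicate TRPA1. Also try reviving knockout responses with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS. This loss is thinly documented, varies between labs, and does not extend to every weak agonist, so compare amplitudes and counts on a pilot plate first.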